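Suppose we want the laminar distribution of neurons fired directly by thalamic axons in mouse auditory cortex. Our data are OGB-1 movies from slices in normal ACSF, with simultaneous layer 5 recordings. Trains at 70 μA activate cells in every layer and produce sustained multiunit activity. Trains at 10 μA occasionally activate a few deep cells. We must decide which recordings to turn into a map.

Let D be the current needed for reliable direct spiking, and U the current that ignites a recurrent burst, or UP state. Because slow calcium signals merge both kinds of spikes, a clean map requires a current I satisfying D ≤ I < U.

A few excitable cells can probably ignite the network, so U often lies below D and no such current exists. The weak trains then undercount, while the strong trains greatly overcount. This ordering is thinly documented, so test it by stepping the current while recording spikes.

The remedy is to raise U while preserving the input. Find a current at which four pulses at 40 Hz evoke UP states on consecutive trials. Switch to ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. Require that bursts vanish and the early field potential stays the same. Average at least nine burst-free trials, count cells exceeding three baseline standard deviations over roughly 130 ms, and confirm recovery on washout.

High divalents also raise spike threshold, so some direct cells may be missed. Patch a subset to check that the survivors are monosynaptic.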